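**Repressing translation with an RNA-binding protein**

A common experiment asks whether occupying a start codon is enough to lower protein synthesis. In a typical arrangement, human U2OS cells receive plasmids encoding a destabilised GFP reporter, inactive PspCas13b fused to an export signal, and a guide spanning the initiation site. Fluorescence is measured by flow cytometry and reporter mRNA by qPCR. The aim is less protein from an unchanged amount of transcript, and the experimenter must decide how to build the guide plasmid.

Guide and protein must both reach the cytoplasm. The conventional U6 promoter yields predominantly nuclear guides, so repression by Cas13b may be partial or absent even with a spacer that supports cleavage. A U1 cassette supplies capped, exported guides and improves the activity of the same protein. Join, in order, about 400 bp of human U1 promoter, an initiating adenosine, a 30-nucleotide spacer, the direct repeat, the native downstream region and the U1 3′ box. Exclude all of the snRNA body, notably stem-loop 4 and the Sm site, which directs nuclear re-import.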